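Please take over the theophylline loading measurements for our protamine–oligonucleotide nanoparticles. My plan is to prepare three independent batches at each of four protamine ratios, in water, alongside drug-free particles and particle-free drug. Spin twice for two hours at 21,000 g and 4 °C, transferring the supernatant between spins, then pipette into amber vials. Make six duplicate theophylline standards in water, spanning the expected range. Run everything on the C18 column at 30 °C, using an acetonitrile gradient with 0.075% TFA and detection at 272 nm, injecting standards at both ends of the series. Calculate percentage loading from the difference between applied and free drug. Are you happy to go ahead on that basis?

Loading calculated by difference counts any theophylline missing from the supernatant as particle-bound, so the main question is how else drug could disappear. Adsorption to tubes and precipitation during four cold hours are both candidates. However, theophylline is small, fairly polar and soluble at roughly several milligrams per millilitre at room temperature. Cooling lowers that limit, but particle-free drug taken through the same spins would reveal either loss.

The opposite error could arise because unbound oligonucleotide also absorbs at 272 nm. That would be serious in a direct absorbance measurement, but here the components are separated on a column, and the drug-free particles would expose an overlapping peak. Standards at both ends would reveal drift from column fouling, and water is the appropriate solvent for them because the samples are also aqueous.

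Incomplete sedimentation is harder for these controls to detect. Very small complexes could remain suspended and release their drug in the acidic mobile phase, making loading look too low. Yet protamine and oligonucleotide form dense condensates, and two spins of two hours at 21,000 g should clear particles of the usual size, with the transfer limiting pellet carryover. Drug associated with any remaining soluble complexes is reasonably excluded from nanoparticle loading.

Weakly bound drug might also escape during separation, but there is no wash or dilution to drive its release. Cooling could shift binding somewhat, although all four ratios are measured under the same defined conditions. Theophylline is largely uncharged near neutral pH, so low loading would be plausible without implying a faulty assay.

None of these risks appears large enough to justify altering the method, and it is reasonably likely to give a sound comparison of the percentage of applied drug loaded. Go ahead as planned.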